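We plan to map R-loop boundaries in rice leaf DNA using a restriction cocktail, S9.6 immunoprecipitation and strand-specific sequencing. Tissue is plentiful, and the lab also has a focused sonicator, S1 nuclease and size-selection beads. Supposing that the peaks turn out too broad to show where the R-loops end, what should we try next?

Sharper edges will require cutting right against the structure you hope to collect. The closer a digest works to its target, the more it matters whether the target withstands it, since damage can look like improved resolution.

Your S1 is the tempting next step, but with Arabidopsis DNA it gives less faithful maps, and it misplaces a synthetic junction, possibly by attacking the hybrid. I would suspect false edges and weakened peaks in rice too, though that needs checking.

Order mung bean nuclease instead. It cuts junctions and removes the displaced strand while leaving most hybrid intact. Start from the Arabidopsis conditions, 5 U in 100 µl overnight at 37 °C, and try doses on either side. Keep your restriction library as the reference, and choose the dose that retains its loci and strands while giving shorter peaks, with far fewer edges within 5 bp of restriction sites.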